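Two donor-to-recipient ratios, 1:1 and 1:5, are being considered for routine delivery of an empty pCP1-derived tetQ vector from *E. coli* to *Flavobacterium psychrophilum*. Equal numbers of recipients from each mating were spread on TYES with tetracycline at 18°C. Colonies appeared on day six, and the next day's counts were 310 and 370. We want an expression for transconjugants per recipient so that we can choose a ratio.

The telling detail is growth on tetracycline at days 6–7, when plasmid-free recipients can themselves produce hundreds of colonies. Write the count as C = T + B, transconjugants plus background. Since B can equal C, T could be zero at either ratio. To make C approximate T, eliminate B: exchange tetQ for aac(6′)-aph(2″), plate on 10 µg/mL gentamicin, and count at days 3–4. Other strains may behave differently, so check that a matched plasmid-free donor gives B = 0. With fraction f confirmed by restreaking and extraction, frequency = C × f / recipients plated.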